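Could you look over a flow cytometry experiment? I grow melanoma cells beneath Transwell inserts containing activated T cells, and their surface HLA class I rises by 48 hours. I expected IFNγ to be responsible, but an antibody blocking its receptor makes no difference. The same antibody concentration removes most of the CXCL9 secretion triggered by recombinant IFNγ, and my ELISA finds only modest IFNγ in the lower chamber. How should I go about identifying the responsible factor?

Keep IFNγ as a candidate until you have shown that your antibody can stop it from raising HLA class I. Outputs of one receptor can saturate at very different doses. If HLA needs much less IFNγ than CXCL9 does, the signal that escapes blockade could maintain full staining while CXCL9 falls tenfold. A modest ELISA reading could also be ample.

1. Give melanoma cells alone a wide IFNγ dilution series. At 48 hours, measure HLA median fluorescence and secreted CXCL9. Extend the series until HLA matches untreated cells, and keep the brightest samples within the detector's range.

2. Find the CXCL9 level from your blocked control on the CXCL9 curve, using matched conditions. The corresponding dose estimates the activity that escaped. If that dose sits on the HLA plateau, this blockade could not have lowered HLA. For simple competition, effective ligand is L/(1 + B/K), where L is ligand, B is blocker and K is its dissociation constant. Antibodies can depart from this, so favor the empirical estimate.

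3. Titrate the antibody against enough IFNγ to induce HLA fully and cover plausible exposure throughout coculture. Choose a nontoxic concentration that keeps HLA near baseline. Everything else depends on this step.

4. Compare melanoma cells alone, in coculture and with recombinant IFNγ, giving each either blocker or isotype control.

5. Knock down IFNG in the T cells and measure the protein in lysate and medium. A partial reduction may leave HLA saturated. If only knockdown works, consider inadequate antibody blockade or other changes in the T cells.

Start searching for another factor if coculture still raises HLA while the recombinant control is blocked. Until then, report that the antibody did not reduce induction, but that adequate blockade was unproven and IFNγ may still contribute.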